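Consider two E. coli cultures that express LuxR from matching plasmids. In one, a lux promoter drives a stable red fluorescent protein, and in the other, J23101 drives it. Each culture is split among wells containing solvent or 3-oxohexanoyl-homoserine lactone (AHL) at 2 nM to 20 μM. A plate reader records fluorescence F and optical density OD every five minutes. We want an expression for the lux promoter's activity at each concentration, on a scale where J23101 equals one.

Take the denominator from reference cells that never have LuxR and AHL together. The reason follows from how the signal arises.

Fluorescence accumulates at a rate proportional to cell number and synthesis per cell. After subtracting backgrounds, we therefore calculate S = (dF/dt)/OD and average it over exponential growth.

Write S = kP, where P is promoter activity and k collects copy number, translation, maturation and available resources. For k to cancel, the strains must share the backbone, reporter, ribosome binding site and promoter–reporter junction. They should preferably carry the same LuxR cassette in the same place, because expressing it uses resources.

In Relative Promoter Units, the quantity wanted at concentration c is RPU(c) = P(test, c)/P(ref, 0). However, activated LuxR can repress J23101 by a fraction r(c), so that P(ref, c) = P(ref, 0) × [1 − r(c)]. Dividing dose by dose gives:

S(test, c)/S(ref, c) = RPU(c)/[1 − r(c)]

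The extra factor survives because the repression is promoter-specific. It can be noticeable from about 10 nM and reach four or five near 20 μM, changing the curve's shape as well as its height. Using the solvent-only reference at every dose removes it:

RPU(c) = S(test, c)/S(ref, 0)

If the cells make their own AHL, omit LuxR from the reference and measure the cassette's burden separately. Either way, report the reference's LuxR and AHL status.

The dosed reference wells supply a diagnostic:

r(c) = 1 − S(ref, c)/S(ref, 0)

Measure this yourself, since the evidence covers few conditions and the mechanism is unknown. Repeat the comparison for J23101 without LuxR and for PlacIQ with LuxR. Specific repression leaves both steady, whereas a fall in PlacIQ too suggests a global effect. Normal growth cannot exclude repression or burden. Apply the same test wherever the circuit uses J23101, J23102 or J23104, including upstream of luxR.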